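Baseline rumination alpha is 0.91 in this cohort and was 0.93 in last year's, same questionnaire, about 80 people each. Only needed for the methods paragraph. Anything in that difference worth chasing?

No, there's nothing to chase. With about 80 people per cohort, each alpha has a 95% confidence interval of roughly 0.02 to 0.03 either side, so a gap of 0.02 is ordinary sampling variation. Both values show high internal consistency.

For the methods, you could write, "Internal consistency of the baseline rumination measure was high (Cronbach's α = .91)." If the paper includes both cohorts, give both values.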